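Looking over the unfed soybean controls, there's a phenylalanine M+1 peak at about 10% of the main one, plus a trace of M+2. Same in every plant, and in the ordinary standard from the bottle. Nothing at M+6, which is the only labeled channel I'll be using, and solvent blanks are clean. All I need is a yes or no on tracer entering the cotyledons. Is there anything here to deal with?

No, there's nothing to deal with. That is the natural isotope pattern of phenylalanine. About 1.1% of carbon is carbon-13, so nine carbons give an M+1 near 10% and a trace of M+2, just as your standard shows. Natural M+6 is negligible, so you need no correction for a yes or no answer.

Go ahead with the feeding, and look for an M+6 peak at the phenylalanine retention time, clearly above the noise in your unfed controls. If the feed touches the cotyledons, rinse them well before extraction so that surface tracer isn't mistaken for uptake.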